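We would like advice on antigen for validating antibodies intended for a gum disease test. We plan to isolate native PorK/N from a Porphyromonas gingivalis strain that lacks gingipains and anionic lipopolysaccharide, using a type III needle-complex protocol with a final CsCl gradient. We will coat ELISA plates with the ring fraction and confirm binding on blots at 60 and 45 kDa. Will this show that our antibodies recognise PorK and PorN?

The protocol you are borrowing applies lysozyme before lysis, and in this strain it yields a fraction made up largely of OmpA-like proteins. Some run near 40 and 60 kDa, so an antibody against a contaminant could pass both your ELISA and your blot. Switch to the following preparation, in which PorK and PorN predominate.

1. Lyse with 1% dodecyl maltoside (DDM) for 45 min on ice, with protease inhibitors and Benzonase.
2. Clear the lysate at 10,000 × g for 25 min, then centrifuge the supernatant at 142,000 × g for 40 min.
3. Take up the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and inhibitors. Incubate with 0.5 mg/mL lysozyme at 37 °C for 15 min. Nobody yet knows whether the digest or the warm wash does the work, so retain both.
4. Repeat the high-speed spin and take that pellet to the gradient.

Small amounts of other proteins will remain, so include a matching preparation from cells lacking PorK/N as a negative control. Coat your plates with the batch whose bands mass spectrometry confirms as PorK and PorN.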